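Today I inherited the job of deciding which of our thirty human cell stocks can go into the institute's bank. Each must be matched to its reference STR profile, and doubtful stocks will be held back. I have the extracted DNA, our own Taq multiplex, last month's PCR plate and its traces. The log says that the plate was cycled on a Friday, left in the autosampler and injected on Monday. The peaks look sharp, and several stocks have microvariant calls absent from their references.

My banking decisions depend on those allele lengths, and that weekend bothers me. The log records nothing that would have stopped Taq. After making the usual A-tailed product, N, it can add a second untemplated base. At room temperature, N+1 can replace N in a few days, so sharp single peaks prove nothing. Even 4°C would merely have slowed it. Fresh formamide and heat might resolve secondary structure, but they cannot remove a nucleotide. With no fresh trace available, I need to reamplify.

First, I will inject an aliquot as soon as cycling ends. That fixes the position of N for every allele.

Second, and most important for any rerun, I will stabilize the remainder immediately. I can freeze it at −20°C, mix in three volumes of formamide, or add EDTA to about 3 mM. The EDTA must sequester the magnesium, and 1 mM is too little. I can expect about a week of protection and should verify anything longer.

Third, I will review the recipe. Extra polymerase and prolonged final extension both favor N+1, so I want just enough of each to clear the incompletely tailed N−1 peak.

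Fourth, I will look at each unlabeled primer's 5′ base. The tendency follows G ≥ A > C > T, although that will not identify affected loci by itself. Any short tail added to help adenylation is a candidate for removal.

Fifth, I will set aside untreated and stabilized aliquots, and compare them after a weekend at room temperature and a week refrigerated. From the peak heights at each locus, I will calculate H(N+1)/[H(N) + H(N+1)]. An extra peak one third as tall as N means 25% conversion. If only untreated material climbs, continuing enzyme activity is the likely cause. I need this check because the evidence is narrow, the mechanism is inferred, and susceptibility depends on primers and master mix.

Finally, I will match stocks using the fresh profiles. A microvariant counts against a stock only if it appears there too.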